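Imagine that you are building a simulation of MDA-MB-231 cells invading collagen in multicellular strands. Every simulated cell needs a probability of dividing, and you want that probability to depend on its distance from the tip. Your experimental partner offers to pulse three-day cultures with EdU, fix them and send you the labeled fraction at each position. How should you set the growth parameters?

The usual move is to scale division probability to EdU labeling, but that would put your growth at the wrong end. These cells copy their DNA mostly at the rear and then drift forward during G2, so leaders divide most often despite their low labeling.

Findings vary from one laboratory to another, so ask your partner to score phospho-histone H3, a mitotic marker, alongside EdU at every position in independent cultures. Then compare the curves. If they agree, EdU will serve. If they disagree, take your relative division probabilities from the mitotic curve.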